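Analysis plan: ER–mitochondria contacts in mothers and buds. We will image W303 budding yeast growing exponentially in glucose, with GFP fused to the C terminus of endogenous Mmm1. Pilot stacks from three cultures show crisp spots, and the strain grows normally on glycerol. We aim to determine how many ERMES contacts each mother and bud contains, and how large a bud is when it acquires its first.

Final scoring will use endogenously tagged Mdm34-GFP with a red mitochondrial matrix marker. A spot will qualify only if it overlaps or borders a mitochondrion in an individual slice. We are changing reporters because, in roughly a quarter of cells, C-terminally tagged Mmm1 also forms spots away from mitochondria that lack other ERMES subunits. Growth and mean counts can look normal, yet one such spot would falsely give a bud its first contact. Since the frequency in our strain is unknown, the pilot data will be labelled only as Mmm1 foci.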